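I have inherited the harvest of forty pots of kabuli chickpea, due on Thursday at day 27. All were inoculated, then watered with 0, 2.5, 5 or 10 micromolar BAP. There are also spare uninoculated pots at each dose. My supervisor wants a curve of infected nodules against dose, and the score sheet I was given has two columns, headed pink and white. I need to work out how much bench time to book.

That sheet could bend the curve upwards just where BAP might be inhibiting infection. By this age, chickpea at the upper doses can carry pink pseudonodules with no rhizobia inside. They can even have peripheral vasculature, so I need the microscope.

I will count everything on each plant, pick a random sample regardless of colour, and cut central 100 micrometre sections in 3% agarose. After staining with 0.05% toluidine blue at pH 4.4, I will accept only large central cells with dark purple contents as infection. If several sections show just smaller cells with clear interiors, the structure is uninfected, however dark its walls. Decayed ones are unscorable. Each plant's estimate will be its total times its own infected fraction.

The uninoculated BAP pots and inoculated zero-dose pots will set my staining time, while uninoculated zero-dose pots will flag contamination. Evidence for the pink colour is thin, so I will check those spares for it, without assuming that it means contamination or leghaemoglobin.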